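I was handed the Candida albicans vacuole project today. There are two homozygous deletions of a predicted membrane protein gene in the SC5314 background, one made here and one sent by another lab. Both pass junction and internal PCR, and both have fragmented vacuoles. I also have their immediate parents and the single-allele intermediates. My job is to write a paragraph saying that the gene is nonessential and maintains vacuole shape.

Writing that now could get both claims wrong. SC5314 is heterozygous, and both nulls might have survived only by becoming homozygous across much of a chromosome, which could itself alter vacuoles. The PCRs would look identical.

I need genome sequences from the nulls, their parents and the intermediates as editing controls. Wherever a parent is heterozygous, I'll plot alternate over total reads, watching for stretches that leave 0.5 for 0 or 1. Long stretches unique to both nulls would suggest selection. I could then claim viability only in that changed background, leaving essentiality and the vacuole defect's cause open.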